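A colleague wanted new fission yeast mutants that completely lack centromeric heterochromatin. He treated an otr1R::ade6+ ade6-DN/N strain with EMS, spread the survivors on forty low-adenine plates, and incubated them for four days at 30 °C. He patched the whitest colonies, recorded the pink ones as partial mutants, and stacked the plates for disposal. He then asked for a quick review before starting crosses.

He should rescue those plates. Complete loss, as in clr4∆, looks nearly white with ade6-m210 but stays pink with ade6-DN/N, so his supposed partial mutants are his best candidates. His whites may instead have altered chaperones or transcription, or have silenced a gene required for pigment. He should grow the parent and clr4∆, both carrying ade6-DN/N, on the same agar batch, then repick colonies matching clr4∆. That comparison also tests whether the pattern holds here, since reports from other groups are mixed. H3K9me2 ChIP at dg and tlh should confirm candidates before he crosses them.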